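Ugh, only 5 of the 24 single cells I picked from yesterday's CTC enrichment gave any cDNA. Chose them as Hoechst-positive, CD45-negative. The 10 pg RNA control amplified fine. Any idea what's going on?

Most likely you picked bare nuclei or dying cells. Hoechst stains both, and a nucleus stripped of its plasma membrane is automatically CD45-negative, so your criteria favor objects with very little mRNA. If you enrich by size sorting and leukocyte depletion, bare nuclei can be the largest part of the background. The 10 pg control shows that reverse transcription and amplification work, but doesn't test cell quality, transfer or lysis. If you saved images, check whether the five successes had a clear cytoplasmic rim that the failures lacked.

Next time, add calcein AM at about 0.5 to 1 µM for 15 to 20 minutes, plus propidium iodide at about 1 µg/mL. Pick only calcein-positive, propidium-negative cells with a smooth outline. Add a surface marker suited to your tumor, such as EpCAM, because CD45 negativity alone doesn't identify a CTC. To confirm bare nuclei, stain a spare aliquot with fluorescent concanavalin A and look for positive objects without cytoplasm or lineage markers. It binds cell surfaces as well as the nuclear envelope, so set the threshold on intact cells and isolated nuclei.

The next suspect is RNA decay, especially if the cells sat overnight or your successes were the earliest picks. Aim to process blood within four hours and pick within an hour of enrichment, avoiding fixative-containing tubes. After that comes failed transfer or lysis. Watch each cell leave the capillary, keep carryover to about 0.5 µL or less, and deliver straight into lysis buffer with RNase inhibitor. Spin down and freeze on dry ice immediately.

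To separate these before using another patient sample, pick about eight live cultured cells directly, eight live ones spiked into blood and enriched, and eight of your Hoechst-only objects. Include the RNA control and a picking-buffer blank. If the direct picks fail, look at transfer and lysis. If they work but the enriched cells fail, make the enrichment faster and gentler. If only the Hoechst-only objects fail, it was selection. Should live patient cells still give weak yields, add two or three PCR cycles, or fall back on pools of five to ten cells.

Before sequencing your five successes, run a quick qPCR for PTPRC and a couple of tumor markers, such as EPCAM and KRT19, since they could be CD45-dim leukocytes or erythroblasts.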